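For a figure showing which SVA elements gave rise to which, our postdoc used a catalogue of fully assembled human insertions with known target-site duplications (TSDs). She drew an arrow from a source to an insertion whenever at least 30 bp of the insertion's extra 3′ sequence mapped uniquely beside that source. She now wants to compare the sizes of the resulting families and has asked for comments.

The arrows need revisiting before family sizes mean much. Once a family member is in the reference, its transduced segment can give relatives a second hit, so the uniqueness rule can remove a whole family. The length rule also drops offspring that inherited only the parental TSD, which may amount to about 9 bp.

She should restore the multiply mapped segments and group insertions that share them. Within each group, hits followed by poly(A), or lying with an SVA between one pair of TSDs, are likely relatives. The ancestral locus has neither feature and is usually found in chimpanzee. An SVA upstream of it earns the arrow if its TSD occurs in the carried segment. If none is found, the family can be anchored to the locus alone.

She should then recover short extras other than poly(A) and isolated substitutions. After narrowing parents by subfamily and shared variants, she can add a dashed arrow where the extra bases match a parent's flank from its TSD onward. Unrelated flanks provide a check on coincidence. Comparing families with and without dashed arrows will show which conclusions rest on short matches.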